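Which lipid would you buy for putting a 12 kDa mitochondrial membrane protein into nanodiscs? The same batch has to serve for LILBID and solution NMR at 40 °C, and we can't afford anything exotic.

I'd buy DMPC, plus a little DMPG. DMPC is cheap, resists oxidation, is fluid at 40 °C and is well established for nanodisc NMR. It does leave a broad scaffold peak in LILBID, but your monomer should sit well below that.

Use the small MSP1D1ΔH5 scaffold for faster tumbling and somewhat fewer adducts, starting near 50 lipids per scaffold and assembling at about 25 °C. Check the ratio by SEC, and exchange an aliquot into ammonium acetate for LILBID before the long NMR run. The scaffold can lie close to your protein's dimer mass, so measure empty discs too. If it hides a peak you need, try pure DMPG, which tends to leave fewer lipids on the scaffold, and check the fold and oligomeric state before committing labelled protein.

If the protein needs negative charge, as many mitochondrial ones do, replace a quarter of the DMPC with DMPG. Choose POPC if it needs a thicker bilayer, and add about 10% cardiolipin only if function depends on it.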